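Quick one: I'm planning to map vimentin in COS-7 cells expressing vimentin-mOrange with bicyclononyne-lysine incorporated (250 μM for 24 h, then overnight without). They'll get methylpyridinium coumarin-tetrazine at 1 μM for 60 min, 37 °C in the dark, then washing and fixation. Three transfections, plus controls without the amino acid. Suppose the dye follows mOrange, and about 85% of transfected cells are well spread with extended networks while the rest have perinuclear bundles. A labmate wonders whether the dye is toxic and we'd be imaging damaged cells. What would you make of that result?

The labmate's concern has a reasonable basis, since lipophilic cations can accumulate in mitochondria, and stressed cells can collapse their vimentin around the nucleus. To undermine the map, however, the dye would have to reorganize the network in much of the population after just one hour at 1 μM. That is a mild exposure, darkness removes phototoxicity during labelling, and the tetrazine reacts far more readily with bicyclononyne than with native cell components. Appreciable injury should produce widespread retraction, rounding or blebbing, which fits poorly with 85% of transfected cells remaining well spread with extended networks. Subtle metabolic effects are possible but would matter little for this structural measurement.

The comparisons need some care. Controls without the amino acid also receive dye, so any general toxicity would be shared and would not appear as a difference. They also make little full-length tagged vimentin, so fewer bundles in those controls would not implicate the dye. They measure labelling specificity. Likewise, agreement with mOrange shows that the dye finds the right protein, but both channels would follow a damaged network equally well. The evidence against damage is therefore the morphology itself, together with the mild exposure.

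The bundled minority has a more likely explanation. Transient transfection gives widely varying expression, and excess vimentin carrying a fluorescent protein commonly forms perinuclear bundles. A frequency of 15% is unremarkable, and those cells would probably be among the brightest in mOrange.

The result is best read as successful, specific labelling of vimentin in largely healthy cells, provided the controls show no filament staining. Mapping can proceed in well-spread cells with moderate expression, with the bundled fraction reported. If the labmate wants a direct comparison, a well given the amino acid and vehicle instead of dye, scored by mOrange, is the matched one. It should show about the same proportion of bundles.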